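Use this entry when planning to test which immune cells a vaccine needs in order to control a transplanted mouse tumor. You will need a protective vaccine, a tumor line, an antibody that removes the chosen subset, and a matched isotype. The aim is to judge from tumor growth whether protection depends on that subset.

1. Compare antibody and isotype concurrently in unvaccinated, challenged mice on your schedule, because slowing by the antibody could mask lost protection. Anti-CD4 appears to slow MOPC315 myeloma in vaccinated BALB/c mice, though this may not generalize.
2. If growth slows, try transferring vaccinated donors' T cells, with and without the subset, into separate naive mice before challenge. This keeps antibody off the tumor. Pilot it, since success isn't assured.
3. If depletion preserves or improves protection, two effects may be canceling. Log the subset's role as undetermined until you exclude that.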